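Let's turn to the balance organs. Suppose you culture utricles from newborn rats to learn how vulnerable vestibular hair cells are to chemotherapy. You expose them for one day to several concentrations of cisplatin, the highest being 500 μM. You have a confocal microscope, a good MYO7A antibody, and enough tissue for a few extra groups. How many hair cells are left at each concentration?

Most of you would stain for MYO7A and count whatever lights up. That assumes every surviving cell keeps its marker. But in the neonatal mouse cochlea, a day at your top dose can leave MYO7A barely visible in hair cells that are nearly all still there. Give them a day without drug and the staining comes back almost completely. The likely explanation is that cisplatin interrupts protein synthesis. The evidence is limited and comes from another organ and species, so you'll build a check into your utricle experiment.

Begin with four labels on every sample: phalloidin, a nuclear dye, MYO7A, and cleaved caspase-3. Take stacks from the bundle tips down through the supporting cell nuclei. Hold your settings constant to compare brightness, then take an extra MYO7A scan at high gain to find faint cell bodies.

Now comes the step that matters most. If you see a bundle or cuticular plate with an intact nucleus beneath it, that hair cell is present, even if its MYO7A is dark. A vacated position is a missing cell. A fragmented nucleus or caspase labeling marks a dying one. Look from the side before you decide, because high doses can kill supporting cells beneath intact hair cells.

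Compare matched regions. In a cochlea you would report cells per 100 μm, but the utricle is a sheet, so use area. Put MYO7A intensity on its own graph, and never normalize to it without showing that it is stable.

For your check, count both ways in every group. Controls should agree, and a MYO7A shortfall after treatment reveals fading. Include about 100 μM and verify that it causes real death in your tissue. Dim cells can also go on to die, so give parallel cultures a 24-hour washout and look for restored staining, normal nuclei, and steady structural counts. Retest any protective drug at that point too.

Even then, you haven't shown function, lasting survival, or any benefit to patients, whose plasma levels are far lower.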